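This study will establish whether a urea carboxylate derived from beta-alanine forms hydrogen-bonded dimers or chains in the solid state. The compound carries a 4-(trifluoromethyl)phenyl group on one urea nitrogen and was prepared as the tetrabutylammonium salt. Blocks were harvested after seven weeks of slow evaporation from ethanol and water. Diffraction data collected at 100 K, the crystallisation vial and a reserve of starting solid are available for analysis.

We will identify the para substituent before fitting disorder, because prolonged standing in aqueous ethanol can convert CF₃ to COOH, which restrained fluorines can mask. How often this happens is unknown. With terminal atoms omitted, two difference peaks about 123° apart around a planar carbon will indicate carboxyl, whereas three about 106° apart, or a ring, will indicate CF₃. Liquor, washed blocks and reserve solid will undergo high-resolution negative electrospray mass spectrometry to check for a 23.998 Da decrease. Fluorines will be modelled only if supported, and any converted product will be reported as a separate compound.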